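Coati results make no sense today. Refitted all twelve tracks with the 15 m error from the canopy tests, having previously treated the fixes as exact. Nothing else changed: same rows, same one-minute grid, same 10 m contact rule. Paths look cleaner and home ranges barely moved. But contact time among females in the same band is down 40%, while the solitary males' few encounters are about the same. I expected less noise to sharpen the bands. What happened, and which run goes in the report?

The refit has probably pulled bandmates apart artificially. With exact fixes, females travelling together get similar interpolated paths. Allowing 15 m error lets each track be smoothed differently, enough to break a 10 m contact without moving a home range. Males have little shared movement to lose.

I'd check in this order:

1. If contacts came from simulated paths or probabilities, rescore using mean paths, since independent uncertainty separates companions.
2. Check that 15 m is what the software expects. Entering a 95% radius as a per-axis standard deviation overstates error about 2.4-fold.
3. Plot a few pairs' separation under both runs, then refit with shared movement parameters within each band. If contacts return, unequal smoothing was responsible.
4. Compare simultaneous fixes from collars placed together under canopy. Nearby collars can share error, so their separation may be more accurate than independent fits assume.

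Neither run gives dependable absolute contact time, because 10 m is within your location error. Report home ranges from the refit, and base association on near-simultaneous observed fixes at a wider threshold, say 50 m, with 30 and 70 m as checks. Include both 10 m runs as a sensitivity analysis, making clear that the 40% drop comes from processing.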